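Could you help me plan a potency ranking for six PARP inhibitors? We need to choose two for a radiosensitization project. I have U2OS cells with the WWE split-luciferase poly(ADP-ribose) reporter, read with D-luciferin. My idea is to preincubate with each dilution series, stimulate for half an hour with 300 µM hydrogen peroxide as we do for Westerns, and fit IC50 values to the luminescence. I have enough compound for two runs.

Your counts arise when poly(ADP-ribose), or PAR, brings two fragments together and the rebuilt luciferase turns over its substrate. Peroxide induces PAR, but above roughly 50 µM it also depresses the light output. At 300 µM you may have little induced signal left to inhibit, making the IC50 values unreliable.

Settle the stimulus before spending any compound. Plate 10,000 cells per well overnight and test doubling peroxide concentrations from about 3 to 200 µM in eight replicates. After 30 minutes, exchange into medium with 150 µg/mL D-luciferin, allow four minutes, and measure. Pick a concentration where the curve is still climbing. Expect 25–50 µM, though medium and density can move it.

Then run the inhibitors at that concentration in both your reporter and a matched nonbinding control, with R163A in the N-terminal fragment's WWE domain. Express each mean as a multiple of that line's vehicle mean. Fit potency only over concentrations where the reporter drops and the mutant holds steady. When a compound darkens both, flag interference rather than crediting it with PARP inhibition.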